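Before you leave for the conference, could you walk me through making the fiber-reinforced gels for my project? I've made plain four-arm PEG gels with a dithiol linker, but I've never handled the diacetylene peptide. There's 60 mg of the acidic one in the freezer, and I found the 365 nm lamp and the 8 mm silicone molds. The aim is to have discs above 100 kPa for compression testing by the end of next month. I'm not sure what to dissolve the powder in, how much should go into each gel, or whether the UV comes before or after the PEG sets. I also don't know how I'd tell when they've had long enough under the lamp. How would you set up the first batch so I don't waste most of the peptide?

Assemble the fibers, set the PEG around them, then irradiate. Your 365 nm lamp can work if it's intense, but borrow a 254 nm one if it gives little color. Use just 6 mg initially.

1. Dissolve it in 300 µL of water, adding dilute NaOH to reach pH 7. Protect it from light. Runny is fine, and acidifying it to gel can spoil the packing needed for polymerization.
2. Warm to about 70 °C, cool slowly and leave overnight. Irradiate 10 µL each at pH 5, 7 and 9, wearing skin and eye protection, and use whichever turns deepest blue, since the optimum varies with sequence. If none does, try adding 10 mM calcium chloride, avoiding phosphate buffer.
3. Bring all components to that pH. Make four 100 µL discs, each 2 mm thick, with 50 µL of stock (1 mg peptide) and 10 wt% final PEG. Add the dithiol last, and cast PEG-only controls too.
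4. Let them set, allowing longer at lower pH. If your PEG is photocured, use your 365 nm lamp for that step.
5. Irradiate for 0, 5, 15 or 45 minutes, flipping halfway and keeping them cool and moist under mineral oil.
6. Swell overnight in your test buffer, which may soften them severalfold, compress, then cut them open. A pale core means you need thinner discs. Enough exposure is where the modulus levels off, while reddening suggests overexposure or heating.

The first batch may miss 100 kPa. If so, try a positively charged dithiol to grip the acidic fibers, or raise the PEG to 15 to 20 wt%, before increasing the peptide toward 50 mM (roughly 5 mg per disc). Then repeat the best condition in triplicate.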